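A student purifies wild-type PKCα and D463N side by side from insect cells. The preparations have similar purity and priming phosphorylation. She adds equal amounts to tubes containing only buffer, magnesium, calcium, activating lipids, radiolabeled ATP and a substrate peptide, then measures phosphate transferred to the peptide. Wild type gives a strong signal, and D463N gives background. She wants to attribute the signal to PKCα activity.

1. What would a hasty critique get wrong? It would demand a second mutant and ATP titrations, which this conclusion does not need.

2. When are those needed? They matter when failed cellular rescue could reflect lost non-catalytic functions, as with D463N, which binds ATP very weakly. Evidence across labs is mixed, so compare substitutions yourself in such experiments.

3. What should she conclude? Her readout is phosphate transfer itself, leaving no non-catalytic function to separate out. D463N serves as the usual control for contaminating kinases, and she can credit PKCα with the signal.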